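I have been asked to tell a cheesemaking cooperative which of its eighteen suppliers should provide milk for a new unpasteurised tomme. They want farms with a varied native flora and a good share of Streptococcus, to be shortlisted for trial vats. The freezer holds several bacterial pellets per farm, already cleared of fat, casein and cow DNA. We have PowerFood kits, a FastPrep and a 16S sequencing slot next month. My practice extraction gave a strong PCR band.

My shortlist will rest on proportions, so I need to think about which cells actually open. Beads alone, however vigorous, tend to give less Streptococcus and Staphylococcus and lower Shannon diversity than digestion followed by beads. That touches both selection criteria, and my strong band would look the same either way.

I will therefore suspend each pellet in 450 µL MBL with 100 U mutanolysin and lysozyme, recording 25 µg/mL final as my working dose. After 30 minutes at 37 °C, I will add 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C, shaking at 350 rpm during both. Ten minutes at 70 °C, beating and the column follow.

How hard should I beat? Maximum force need not be most accurate. I will try 10 seconds at 4 m/s and six 30-second runs at 6.5 m/s on a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium, keeping whichever best reproduces its composition.

Labs disagree about the benefit, so I will also extract replicate pellets with and without enzymes before ranking anyone.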